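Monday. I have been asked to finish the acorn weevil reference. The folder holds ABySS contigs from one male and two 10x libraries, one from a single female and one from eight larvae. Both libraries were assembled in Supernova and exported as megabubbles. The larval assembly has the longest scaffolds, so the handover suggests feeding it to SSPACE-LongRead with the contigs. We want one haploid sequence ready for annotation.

I shouldn't choose by length. Both exports contain paired haplotypes, which scaffolding can carry into otherwise clean contigs. I would expect false duplication of many or most complete BUSCOs, probably worse with the pool. I'll re-export the female as pseudohap2 and take one file.

I can't assume that file is nonredundant either. I'll count duplicated BUSCOs, look for half-depth regions and compare its length with her k-mer estimate. If extra alleles remain, I'll run Purge Haplotigs and measure again. Only then will I scaffold, repeating BUSCO on the product.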